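Oxygen consumption assays are used to find the greatest rate at which cells can respire. Cool-adapted fat cells exceed controls when both are measured at 31°C, yet can look no better at the usual 37°C. What caps their rate in the warmth is unknown.

Leaf injections are used to rank enzymes that soften plant cell walls. Some of these enzymes prefer acid and others alkali, so a single buffer can make a powerful one appear almost inert. In each assay, identical treatment favours whichever candidate it happens to suit.

**Exercise**

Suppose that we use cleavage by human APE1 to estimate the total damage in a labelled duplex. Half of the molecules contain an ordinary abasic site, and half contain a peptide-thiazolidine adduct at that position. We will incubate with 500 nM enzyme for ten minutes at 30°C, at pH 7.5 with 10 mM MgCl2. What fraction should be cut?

**Solution**

Two kinds of target face one set of conditions, and a target poorly served by those conditions will be undercounted. The buffer acts like the assay temperature or the injection fluid, and the adduct is the disadvantaged candidate. Expect only about half to be cut, although every molecule is damaged. The remainder could be mistaken for healthy DNA.

For reasons still unknown, APE1 barely incises this adduct at 10 mM magnesium, even with micromolar enzyme. To detect it, run a second reaction at pH 6.8 with 0.1 mM MgCl2. About 20 nM enzyme saturates this slow reaction, whose half-life is roughly 17 minutes, so sample through 40 minutes and continue until cutting levels off. Use a 3′ label to distinguish the two populations, because the fragment that retains the adduct migrates more slowly than the ordinary product.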